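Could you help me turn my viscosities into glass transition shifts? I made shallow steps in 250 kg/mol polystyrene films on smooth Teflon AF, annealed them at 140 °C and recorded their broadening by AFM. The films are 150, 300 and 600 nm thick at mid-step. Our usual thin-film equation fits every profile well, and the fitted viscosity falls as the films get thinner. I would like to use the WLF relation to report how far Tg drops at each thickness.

Hold the conversion, because sliding at the substrate could produce this whole trend. Slow levelling suppresses slip relative to dewetting, but polystyrene above roughly 100 kg/mol on this coating retains a slip length b near 300–350 nm. Its scale is the monomer size times the number of monomers between entanglements. Tens of nanometres applies only to short chains.

A no-slip fit returns the true viscosity divided by F ≈ 1 + 3b/h₀, where h₀ is the mid-step thickness. With b ≈ 340 nm, your values would be roughly eight, four and three times too low. Multiply them by F and see whether any trend survives.

Good fits cannot separate slip from lower viscosity, so anneal identical films on bare silicon alongside fresh test films. Fit the silicon profiles with b = 0 to obtain v, the surface tension divided by viscosity. Fix v and the thicknesses, then fit only b on Teflon AF:

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]

Check that profiles collapse against x/t^(1/4). If one v and one b describe all three thicknesses, your data give no evidence of a Tg shift.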